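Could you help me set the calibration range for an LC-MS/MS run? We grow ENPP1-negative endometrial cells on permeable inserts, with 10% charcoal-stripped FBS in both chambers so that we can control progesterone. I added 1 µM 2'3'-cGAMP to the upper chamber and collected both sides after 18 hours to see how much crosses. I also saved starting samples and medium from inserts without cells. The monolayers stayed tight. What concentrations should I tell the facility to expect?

Tell them that the upper chamber will probably still be near 1 µM, less whatever crossed. Regular FBS would hydrolyze much of the dose through soluble ENPP1, but charcoal-stripped FBS can lack that activity despite retaining most of its protein. Your cells supply no ENPP1 either. Concentrating those samples to hunt for traces could overload the detector.

1. Divide the expected concentration by the middle of the calibration range. For a 20 nM midpoint, dilute upper-chamber and starting samples 1:50 overall, counting the extraction.
2. Run lower-chamber samples at minimal dilution and at 1:10, since transport is unknown.
3. Multiply concentration by volume for each chamber, add the two amounts, and divide by the starting amount to get recovery.
4. Examine the cell-free inserts first. Their total recovery should be nearly complete.

That last check matters because the evidence comes from a single commercial serum product. Poor recovery there points to your lot. For loss confined to the monolayers, check for residual regular serum and repeat with an ENPP1 inhibitor.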